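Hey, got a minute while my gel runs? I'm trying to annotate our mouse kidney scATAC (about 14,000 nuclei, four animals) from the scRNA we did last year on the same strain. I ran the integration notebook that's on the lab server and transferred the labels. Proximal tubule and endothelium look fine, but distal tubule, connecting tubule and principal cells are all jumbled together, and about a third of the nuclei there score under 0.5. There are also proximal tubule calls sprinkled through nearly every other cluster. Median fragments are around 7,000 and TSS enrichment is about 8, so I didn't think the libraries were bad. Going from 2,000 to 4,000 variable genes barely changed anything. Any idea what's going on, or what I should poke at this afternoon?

My best bet is two separate problems, since your QC numbers are reasonable. The distal segments form a continuum that gene activity scores resolve poorly, and variable genes chosen across the whole kidney mostly describe other differences. The scattered proximal tubule calls are probably doublets or ambient contamination, because proximal tubule is so abundant.

Start by comparing those stray calls with their cluster neighbors. High fragment counts and accessibility at both Lrp2 or Slc34a1 and the host cluster's markers suggest doublets, so run AMULET or scDblFinder per library and remove them. Low counts and low scores suggest poor nuclei defaulting to the biggest class, so tighten your filters. If they look normal, check the reference for Kap and Gpx3 across unrelated cell types, and clean it with SoupX or CellBender if they're everywhere.

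Then subset the distal populations in both datasets, reselect about 2,000 variable genes, recompute PCA and LSI, and transfer again. If the notebook uses Seurat, check that it finds anchors with CCA and weights them with the ATAC LSI, usually dimensions 2 to 30, since the first tends to track depth.

The quickest diagnostic is to cluster that subset on peaks alone and plot coverage at Slc12a3 and Pvalb for distal convoluted tubule, Calb1 and Slc8a1 for connecting tubule, and Aqp2 and Aqp4 for principal cells. If these separate, only the transfer is failing, and you can label the clusters by hand. If they split by animal, run Harmony on the LSI. If they stay blended, use a combined connecting tubule/principal cell label where needed. I'd make those plots this afternoon while the doublet calling runs.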